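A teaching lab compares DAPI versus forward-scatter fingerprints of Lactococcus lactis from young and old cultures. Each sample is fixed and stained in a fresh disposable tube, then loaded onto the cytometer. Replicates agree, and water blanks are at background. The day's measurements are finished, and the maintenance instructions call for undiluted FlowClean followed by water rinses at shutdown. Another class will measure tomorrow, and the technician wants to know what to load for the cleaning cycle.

The choice follows from where cells can meet cleaner.

1. A fingerprint records the condition of the cells after fixation and staining.
2. If a preparation vessel retains a volume v of liquid with cleaner concentration c, adding a sample volume V gives a concentration of c × v / (V + v) throughout incubation.
3. In an automated sampler that washes and reuses its staining chamber, some cleaner probably survives two rinses. Its protease and detergent are the likely reason that neat or 10% FlowClean can distort fingerprints there, and that is why a 1% wash is used between samples.
4. Here, every incubation takes place in a fresh disposable tube. Thus v is zero, and so is exposure during staining, whatever strength is used at shutdown.

The technician should load undiluted FlowClean, run the prescribed cycle and complete the water rinses. Tomorrow's class can begin after the usual startup checks. Diluting the cleaner would only weaken routine maintenance, and today's fingerprints can be compared in the ordinary way.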